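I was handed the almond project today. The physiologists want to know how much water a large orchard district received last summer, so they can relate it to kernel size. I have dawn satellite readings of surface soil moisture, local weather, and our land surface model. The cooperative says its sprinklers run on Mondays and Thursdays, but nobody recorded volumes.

My first thought is to spread each trial amount evenly through time and see which fits. A linear reservoir would justify that, since its mean moisture ignores schedule. Our model may behave differently, though. Concentrated watering can leave it wetter overall, probably because a perpetual trickle loses more to evaporation. I would then be inventing water to close the gap.

Would that matter? Just 0.01 cm³/cm³ can move the answer by a fifth or more. I might overshoot by roughly a third here, and by half if they watered every morning.

The effect hasn't appeared consistently across labs, so I'll size it for these orchards. I'll run equal totals under both schedules and compare mean dawn moisture. Then I'll vary the total to get S = Δmoisture/Δirrigation. Pulsed moisture minus continuous moisture, divided by S, approximates the excess water.

For the real fit, I'll ask for the sprinkler hours and give every candidate those hours on Mondays and Thursdays. First I want to recover a known synthetic total, since a beautiful weekly correlation would not reveal this bias.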